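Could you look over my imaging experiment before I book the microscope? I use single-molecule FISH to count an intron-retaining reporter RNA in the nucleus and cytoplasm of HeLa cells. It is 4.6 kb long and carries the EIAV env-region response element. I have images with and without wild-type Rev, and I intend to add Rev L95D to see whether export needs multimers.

Use E109K for that third condition. L95D also disrupts Rev's nuclear localization, so an empty cytoplasm would say nothing specific about multimers, however accurately you count spots. E109K localizes normally and suits a long RNA like yours.

Immunostain Rev, confirm reduced self-association by proximity ligation, and compare cytoplasmic spots per cell across doses alongside a short Rev-dependent reporter. A clearly larger loss for your RNA supports dependence, though shorter transcripts may escape it. If export persists, E109K's residual self-association may suffice, so follow up with L95D bearing a C-terminal SV40 nuclear localization signal.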